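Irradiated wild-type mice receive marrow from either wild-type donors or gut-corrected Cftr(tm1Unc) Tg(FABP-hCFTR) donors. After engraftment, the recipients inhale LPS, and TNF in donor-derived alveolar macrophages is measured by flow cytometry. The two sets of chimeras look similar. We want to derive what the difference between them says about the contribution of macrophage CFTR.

The natural move is to subtract the group means and call that CFTR's effect. But write the response as f(m + h), where m and h are mouse and human CFTR activity. We want f(0) − f(m), whereas these chimeras give f(h) − f(m). Equating them assumes h = 0, yet macrophages express the supposedly intestinal transgene. Its activity there is unproven, but if h approaches m, the difference vanishes however much CFTR matters. Therefore, remove h by using transgene-free null donors and wild-type littermates, then verify deficiency in sorted donor macrophages with RNA and protein assays covering both species.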